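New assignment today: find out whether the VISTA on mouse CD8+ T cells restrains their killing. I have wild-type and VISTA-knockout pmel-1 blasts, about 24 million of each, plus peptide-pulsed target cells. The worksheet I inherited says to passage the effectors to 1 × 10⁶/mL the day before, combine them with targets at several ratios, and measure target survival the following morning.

A quick run could report that VISTA makes no difference when neither group had any on its surface. Wild-type blasts lose it within a day of dropping under roughly 3 × 10⁶/mL, so the passage alone could erase the contrast I'm testing. Activation itself is compatible with expression, and packed cultures stay positive for three days or more.

So each genotype gets a ceiling of 24 × 10⁶ ÷ (3 × 10⁶/mL) = 8 mL, dispensed into 96-well plates. I'll refresh spent medium by partial replacement and keep an eye on cell death.

The coculture has the same weakness. Where practical, I'll fix effectors at 6 × 10⁵ per 200 µL and vary the target number. For ratios that demand fewer effectors, I'll dilute both genotypes equally at the last minute and shorten the incubation, remembering that expression can slip within hours.

Using knockout cells as background, I'll measure wild-type VISTA before passage, after 24 hours and when killing is scored. Equal killing without that signal answers nothing. First, though, I'll run a small density series, as the boundary rests on a single group's work.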